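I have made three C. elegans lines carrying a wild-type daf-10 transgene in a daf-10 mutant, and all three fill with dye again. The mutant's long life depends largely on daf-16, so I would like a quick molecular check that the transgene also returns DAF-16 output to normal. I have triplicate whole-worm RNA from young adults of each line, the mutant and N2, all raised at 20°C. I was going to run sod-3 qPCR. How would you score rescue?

Your RNA reflects both the genes DAF-16 turns up and those it turns down. In young daf-10 adults, the DAF-16-like pattern is mostly downward, and sod-3 and mtl-1 stay near normal. With sod-3 alone, even a failed rescue would look wild type.

1. Assay dod-24, dod-17, C32H11.4 and ZK6.11 as repressed targets, with sodh-1 as a tentative induced marker. Use several reference genes and identically fed cultures.

2. Calculate −ΔΔCt against N2 and average each direction separately.

3. Check the unrescued mutant first. Expect repressed targets to be down roughly two- to fivefold, but verify this, because the evidence comes mainly from one allele at one age.

4. Score rescue as a return of the repressed average toward zero.

5. Before calling this DAF-16 output, measure the daf-10 effect in daf-16 and daf-12 null backgrounds, comparing doubles with single nulls. Several markers need DAF-12 for repression. Keep them, but require a smaller effect without daf-16 and a significant two-way ANOVA interaction on ΔCt.

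6. Confirm that lifespan returns to normal in your chosen line.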